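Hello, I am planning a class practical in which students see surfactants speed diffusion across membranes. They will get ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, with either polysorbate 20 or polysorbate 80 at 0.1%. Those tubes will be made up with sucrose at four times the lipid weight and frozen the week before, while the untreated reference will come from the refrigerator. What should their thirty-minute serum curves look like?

Your treated tubes undergo an extra step that the reference escapes. Any such step can mask or reverse the effect being demonstrated, and it need not affect related additives alike. Here that step is freezing, and your students could conclude that surfactants tighten membranes.

Expect clumped lipid with polysorbate 80, since sucrose does not protect that combination. Polysorbate 20 stays dispersed, as Brij 30 would, though no one can yet say why. Its curve should begin at 15–20% free drug and then climb at only about half the reference rate, because the drug inside has crystallized. The reference may well overtake it.

For the demonstration you want, drop the polysorbate 80 and keep everything unfrozen. On the day, add 0.2–0.4% polysorbate 20 under hypotonic conditions, and have the students sample at zero as well as thirty minutes.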